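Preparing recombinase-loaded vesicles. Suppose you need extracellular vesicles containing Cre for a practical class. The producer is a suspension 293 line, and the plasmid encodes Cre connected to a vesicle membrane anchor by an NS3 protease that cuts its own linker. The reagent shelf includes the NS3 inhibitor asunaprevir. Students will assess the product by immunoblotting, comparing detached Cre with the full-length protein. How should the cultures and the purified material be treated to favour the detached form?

Most people would first inhibit the protease in culture, purify the vesicles, and warm them to let cutting resume. The result is Cre that remains on its anchor. Material grown with asunaprevir shows barely any cleavage, and as much as three days at 22 or 37°C adds nothing appreciable.

Material grown without the inhibitor does yield cleaved Cre, together with some fusion, although it too gains nothing useful from warming. The reason for this stall is unknown. Leftover drug cannot fully explain it, since it occurs in vesicles never exposed to any.

Transfect in serum-free, inhibitor-free medium and collect after 48 hours. Carry out differential centrifugation, iodixanol flotation and a PBS wash at 4°C. On the blot, look for Cre near 38 kDa, using a small culture treated with 3 µM asunaprevir to locate the fusion near 100 kDa. The lower band demonstrates cleavage without revealing whether it preceded isolation or lysis.

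For the class, therefore, supply drug-free vesicles, either fresh or from −80°C storage, with no incubation step.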